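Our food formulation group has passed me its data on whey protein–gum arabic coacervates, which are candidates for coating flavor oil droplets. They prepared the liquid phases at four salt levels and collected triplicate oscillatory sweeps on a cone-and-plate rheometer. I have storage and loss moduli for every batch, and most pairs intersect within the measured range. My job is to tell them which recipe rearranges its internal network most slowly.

I need the slow relaxation time of each recipe, and the intersections may not give it to me. If fast conformational motion supplies more than roughly a quarter as much viscosity as the network, an inverse crossover can mostly reflect that motion. It could undershoot severalfold or worse and make me pick the wrong recipe. I don't know whether these food coacervates behave that way, so I will fit them.

I will match both curves at once to two Maxwell terms, using G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], with ω in rad/s and shared, nonnegative viscosities and times. This also covers batches with no intersection. Logarithmic residuals and AIC will show whether one term is enough.

My ranking will use the longer time, τ₁, with bootstrap intervals, and I will leave close calls open. If 1/τ₁ falls below the sweep, I will request lower frequencies. The summed viscosities should match low-frequency G″/ω. If a batch looks gelled or follows a broad power law, I will tell the group that it may have no single rearrangement time.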